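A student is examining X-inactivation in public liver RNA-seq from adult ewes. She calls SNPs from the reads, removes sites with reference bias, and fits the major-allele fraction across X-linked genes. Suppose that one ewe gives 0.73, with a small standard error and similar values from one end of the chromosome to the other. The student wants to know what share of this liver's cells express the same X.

Begin by putting this ewe's two autosomes closest in size to the X through the identical analysis.

Question 1: Why is the convincing X insufficient?

Answer: Imbalance affecting the whole sample can also be precise, span the chromosome and survive reference-bias filters.

Question 2: What if the folded autosomal estimates are 0.54 and 0.66?

Answer: She excludes the ewe. One autosome at or above 0.60 is enough, since its cause might also affect the X.

Question 3: What if they are 0.53 and 0.55?

Answer: Both pass, so approximately 73% of sampled cells share an active X.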